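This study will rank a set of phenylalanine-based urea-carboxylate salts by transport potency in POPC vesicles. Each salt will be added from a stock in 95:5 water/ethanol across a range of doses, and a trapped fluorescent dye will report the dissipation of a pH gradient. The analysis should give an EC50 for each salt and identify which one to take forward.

Fit the dose-response curves as planned and rank the salts by EC50. Subtract matched solvent blanks, normalise each trace to its detergent endpoint, and read the response at one fixed time. Fit a Hill curve for each salt and give its EC50 with a confidence interval, alongside the stock solvent and concentration.

Stock solvent becomes a concern when this family is dosed from plain water in the chloride-electrode assay. Salts that give modest efflux from DMSO there are reported to give none of significance from water, so those negatives need a DMSO retest. The present study uses phenylalanine salts, 95:5 water/ethanol and a POPC pH-gradient readout. With that combination, potencies are similar to those from DMSO, so changing solvent offers no expected gain.

Laboratories vary in what they find about stock solvents, and a DMSO-dosed triplicate of one salt among the routine controls will check the agreement locally. The ranking will use the water/ethanol data, and the salt with the lowest EC50 will go forward.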